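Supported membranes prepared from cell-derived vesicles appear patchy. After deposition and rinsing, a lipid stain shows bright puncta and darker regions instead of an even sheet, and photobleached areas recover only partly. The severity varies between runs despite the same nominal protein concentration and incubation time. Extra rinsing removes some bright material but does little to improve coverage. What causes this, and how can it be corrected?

The likeliest cause is incomplete vesicle rupture. Cell-derived vesicles are rich in protein and cholesterol, so many adsorb intact, giving bright puncta, gaps and partial recovery. Rinsing removes loose vesicles but cannot join the patches. The usual fix is to add synthetic liposomes that rupture readily. Adsorb the native vesicles sparsely for 10 to 15 minutes, rinse, then add 50 to 100 nm POPC liposomes at about 0.5 mg/mL for 30 to 60 minutes. Including about 0.5 mol% PEGylated lipid helps keep proteins off the glass. Alternatively, briefly bath sonicate the two populations together before deposition, although this can scramble protein orientation.

Next is the state of the vesicles, which may explain the variation between runs. Freezing, prolonged storage and hard pelleting promote aggregation, and protein concentration is a poor measure of how much membrane is present. Use fresh material, remove clumps at about 2,000 × g for 2 to 5 minutes, and dose by lipid content or particle count. Remove soluble protein by size exclusion or flotation, since it coats the glass and blocks spreading. If your vesicles are endosomes, keep them at 4 °C and use them within two weeks, since thawed ones can form uneven membranes. If you must freeze, snap-freeze single-use aliquots in about 250 mM sucrose and compare them with fresh material first.

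The third possibility is the surface or buffer. Use glass that has just been cleaned and plasma treated, deposit in about 150 mM salt near pH 7.4, and never let air reach the membrane. Adding 2 mM calcium in a phosphate-free buffer and warming to 37 °C can help rupture.

To separate these, run synthetic liposomes alone beside a dilution series of native vesicles with helper liposomes. A patchy synthetic control implicates the glass or buffer, improvement on dilution indicates crowding, and clumps at every dilution indicate aggregation. Label the native vesicles before deposition, because their dye spreading shows that they actually ruptured. Aim for even fluorescence and roughly 80 to 90% recovery or better. If that remains out of reach, tether intact vesicles to a synthetic bilayer instead.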